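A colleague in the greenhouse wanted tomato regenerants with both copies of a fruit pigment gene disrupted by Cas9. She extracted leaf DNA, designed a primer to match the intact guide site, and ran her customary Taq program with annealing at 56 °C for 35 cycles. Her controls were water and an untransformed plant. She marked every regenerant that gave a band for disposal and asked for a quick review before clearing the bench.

Keep the plants for now. Her controls never show that an edited allele fails to amplify. With 1.5 mM MgCl₂, Taq can prime across one-base indels and even three-base deletions. The essential repair is to test both temperature and magnesium on known mutants. Labs have had differing success with heat alone, so she must check this target herself.

1. Amplify 400–500 bp surrounding the cut normally. Leave failures uncalled, as they could be bad reactions or large deletions.
2. Place a 20-base inner primer along the protospacer, finishing immediately before the PAM or on its first base, which can better reject adjacent insertions. Add a Tm-matched partner 150–200 bp downstream.
3. Run wild type and sequenced mutants, including one-base indels, across an annealing gradient in ordinary mix. Include Tm +4 °C. In plants, 62–65 °C for 16–30 cycles may be enough.
4. Alongside, prepare 25 µl reactions containing 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product. Keep carryover and dNTPs constant, because dNTPs bind magnesium.
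5. Add MgCl₂ to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM. After 1 minute at 95 °C, cycle 40–45 times through 95 °C for 15 seconds, annealing near or above the Tm for 10 seconds, and 72 °C for 40 seconds.
6. Settle just above the level where wild type drops out, typically 0.8–1.0 mM. It must amplify in three repeats while mutants show nothing. If the margin is impractically small, try a mismatch-discriminating Taq in its own buffer.
7. Dilute wild type into mutant template to check sensitivity. Detection near 1% is possible, which helps expose chimeric plants.
8. Test the regenerants under standard and selective conditions with wild-type controls. Sequence those with an outer product but no selective band, since in-frame alleles may still work.

The low-magnesium assay recognises indels touching the five bases before the PAM, and more distant ones can pass as wild type. Its support is limited and comes from plasmids and mice, so she should also sequence a few band-positive tomatoes before discarding any.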